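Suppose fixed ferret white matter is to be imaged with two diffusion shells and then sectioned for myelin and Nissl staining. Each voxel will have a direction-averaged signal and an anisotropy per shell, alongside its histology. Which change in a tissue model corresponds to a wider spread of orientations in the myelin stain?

Write each signal summary as y = a + βD + Σγₖxₖ + noise, where D is myelin dispersion and the xₖ are myelin density, Nissl density and Nissl dispersion. Regressing on D alone gives

slope = β + Σγₖ Cov(xₖ, D)/Var(D).

Pure dispersion has β = 0 for the directional average, so a small borrowed term can imitate extra-axonal signal replacing intra-axonal signal. That misassignment occurs in fixed, partly lesioned macaque tissue. For ferrets, estimate β with all four predictors and compare it with the single slope. Where they disagree, take the joint answer if its plotted pattern matches the prediction.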